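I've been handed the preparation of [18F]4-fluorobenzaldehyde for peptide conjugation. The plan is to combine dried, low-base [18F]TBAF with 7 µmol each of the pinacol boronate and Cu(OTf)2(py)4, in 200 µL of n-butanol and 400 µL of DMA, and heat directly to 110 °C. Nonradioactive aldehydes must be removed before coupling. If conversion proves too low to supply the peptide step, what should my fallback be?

Too little alcohol would be a natural explanation, but these volumes already give the recommended 1:2 mixture. I'm more interested in the lack of any pause between additions. Some reactions run best through an intermediate assembled from just two of their components. If everything is charged together, that assembly gets no time of its own, and the weak result looks just like a reaction starved of substrate.

For this labeling, the intermediate is probably a complex of copper and fluoride, which would take the aryl group from boron more easily. That remains a proposal, but the practical effect of skipping its supposed formation can be a loss of about half the conversion. If I responded by doubling the boronate, I might recover the activity and believe the problem solved. I would also have twice as much unlabeled aldehyde to remove before it could compete for my peptide.

My first fallback will therefore be a change of sequence at the same 7 µmol. I'll dissolve the copper in 100 µL of DMA and the boronate separately in 300 µL. The copper solution will stir with the fluoride in butanol for 5 minutes at room temperature, after which I'll add the boronate and heat for 10–15 minutes. Losing about 3% to decay is a small price for a possible doubling. Since the evidence is too limited to promise that for my aldehyde, I'll compare the two orders in replicate, and consider more precursor only after trying the pre-stir.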